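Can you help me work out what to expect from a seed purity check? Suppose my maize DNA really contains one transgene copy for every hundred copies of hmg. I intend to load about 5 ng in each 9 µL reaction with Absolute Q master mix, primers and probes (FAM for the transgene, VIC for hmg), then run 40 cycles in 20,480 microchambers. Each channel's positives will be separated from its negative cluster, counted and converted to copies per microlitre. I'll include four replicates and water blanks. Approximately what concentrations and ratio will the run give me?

We can start with how many genomes go into the reaction. A haploid maize genome weighs roughly 2.6 pg and carries one hmg copy, so 5 ng supplies about 1,900 copies. At one per hundred, we also have about 19 transgene copies. The Absolute Q analyses nearly all of the 9 µL, so we lose few of them to dead volume.

Could crowding distort the ratio? We have about 0.09 hmg copies per chamber, so raw positives undercount molecules by only 4 to 5%, and the Poisson conversion corrects that. Only one or two transgene molecules per array will share a chamber with hmg, which leaves little room for competition between the assays.

Is the transgene count too small to trust? Sampling 19 molecules gives a standard deviation of about 4.4, or 23%, so the replicates will visibly scatter. Pooling four gives about 76 molecules and brings that down to roughly 11%. Background would need to reach several false positives per array to change our reading, which is unlikely with distinct clusters and clean blanks.

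What if our 5 ng is a little off? A 20% error in DNA quantification shifts both concentrations by 20%, but it cancels in the ratio because both targets come from the same aliquot.

We should therefore expect roughly 210 copies/µL of hmg and 2.1 copies/µL of transgene in the reaction mix, giving a ratio near 0.01, or 1%. That corresponds to about 1,800 VIC-positive and 19 FAM-positive chambers per array, with blanks at or near zero. Individual replicates will mostly fall between about 0.55% and 1.45%, and the pooled result between about 0.8% and 1.2%. For concentrations in the original extract, we multiply by its dilution into the reaction, which leaves the ratio unchanged.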